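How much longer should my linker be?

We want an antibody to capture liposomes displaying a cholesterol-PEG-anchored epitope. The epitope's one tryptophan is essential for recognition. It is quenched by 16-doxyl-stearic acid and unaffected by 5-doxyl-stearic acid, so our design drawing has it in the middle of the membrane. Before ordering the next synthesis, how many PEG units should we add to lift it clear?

Hold the order, because you may be correcting a burial that never happened. Tryptophans in the core are generally quenched by both reagents. A response to just the 16-doxyl one can come from a residue already in water, probably because that label wanders up to the interface. This mechanism is unproven, so check that your 5-doxyl actually incorporated. In any case, you have no depth to convert into PEG units.

Test the existing construct first. Add increasing acrylamide to samples with and without liposomes, excite at 290 nm, and take the slope of unquenched over quenched intensity against concentration. Include the unanchored epitope as a baseline, and collect emission spectra before adding quencher. Then show that the construct really binds, using a saturating shift in the di-8-ANEPPS excitation ratio, since epitope left in solution would also seem accessible.

If it binds, retains most of its slope and emits around 350 nm, redraw the tryptophan at the surface and try antibody capture with your present linker. If the slope collapses and emission moves blue, burial is credible and a redesign is worth considering.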